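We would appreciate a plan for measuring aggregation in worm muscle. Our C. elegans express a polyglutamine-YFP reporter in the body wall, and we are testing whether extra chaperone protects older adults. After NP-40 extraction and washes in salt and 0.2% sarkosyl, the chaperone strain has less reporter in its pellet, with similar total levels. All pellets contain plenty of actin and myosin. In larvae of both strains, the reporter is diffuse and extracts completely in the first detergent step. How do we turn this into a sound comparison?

You can keep this fractionation and interpret it in the ordinary way. Actin and myosin in a pellet would be a concern if your target normally bound them. The band could then mostly represent functional protein, and its decline could hide an increase in aggregates. However, your reporter extracts completely from larvae while their muscle filaments sediment. The unaggregated reporter is therefore not being carried down with the cytoskeleton.

I would proceed as follows.

1. Grow several independent, synchronized populations of each strain at the same temperature. Keep the adults separate from their progeny and harvest at the same age. Age matching deserves the most care, because this reporter aggregates progressively.
2. Disrupt the worms thoroughly in the cold with protease inhibitors. Check under a microscope that none remain intact, since unbroken worms carry soluble reporter into the pellet.
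3. Equalize the protein concentrations and reserve some of each homogenate as the total.
4. Apply your present extraction to both strains side by side, including a larval sample as the soluble control.
5. Dissolve all pellets identically. Polyglutamine aggregates can resist SDS, so check for signal stuck in the wells, and use formic acid to dissolve them if necessary.
6. Blot totals and pellets within the linear range. Divide pellet signal by total signal after correcting for the share of each that you loaded.
7. Compare strains with each independent population as one replicate, and report the difference with its uncertainty.

If the ratio is consistently lower with the chaperone, conclude that those worms accumulate less insoluble reporter, which supports reduced aggregation. Developing an actin-free preparation would add work and could wash away some real aggregates without resolving any ambiguity in this experiment.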